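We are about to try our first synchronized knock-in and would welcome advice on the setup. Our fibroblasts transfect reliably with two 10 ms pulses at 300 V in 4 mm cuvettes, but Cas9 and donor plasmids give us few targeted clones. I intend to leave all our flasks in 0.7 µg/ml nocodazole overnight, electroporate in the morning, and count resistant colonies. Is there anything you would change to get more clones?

Yes, I would lower the voltage and hold back most of those flasks. Fibroblasts become fragile under overnight nocodazole, and your reliable program may destroy the majority.

Treat a pilot batch for exactly 15 hours and use 250 V, keeping both 10 ms pulses, spaced 10 seconds apart. Run 225 and 300 V beside it. A day later, express live counts as fractions of an unpulsed sample with identical drug exposure and seeding. Go forward with the condition that supplies the most viable transfectants.

Even then, expect only a modest improvement from synchronization. The more promising change is to leave the cultures untreated and put nocodazole straight into the cuvette at 70 µg/ml, deliberately 100 times your culture dose. Stay at 300 V, recover the cells without drug, and feed them after 15–18 hours. Apparent insertion may roughly quadruple.

Success has been uneven across labs, and that estimate is untested at endogenous loci, so include an equal-DMSO comparison. Resistant colonies can lack your targeted insert, so confirm both junctions by PCR and sequencing after about ten days.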